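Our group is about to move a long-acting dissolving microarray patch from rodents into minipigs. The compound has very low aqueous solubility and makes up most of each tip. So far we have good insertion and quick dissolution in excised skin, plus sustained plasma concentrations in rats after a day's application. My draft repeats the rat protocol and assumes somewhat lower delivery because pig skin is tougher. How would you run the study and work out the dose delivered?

I would make wear time the first thing you measure. In living minipigs, tips of this kind can take days to dissolve, and any still attached are discarded with the patch. A modest discount on rat delivery can therefore be more than twenty times too optimistic. Water is the likely limit, since excised skin is bathed in buffer and rat skin is thin, while minipig skin is thick and does not sweat under a dressing.

1. Test the final patch and dressing in live minipigs for 24 hours, 48 hours and a longer period, such as 96 hours. This matters most, so build these arms into the main study if you cannot run a pilot.
2. Inspect every removed patch by microscopy, and measure drug in patches, dressings and skin wipes. If tips remain and residual drug is high, try longer wear. Image insertion in the animal if you can, since shallow penetration leaves similar evidence.
3. Collect plasma immediately before removal, at short intervals afterward, daily through the first week and weekly thereafter. A prompt disappearance suggests little depot. Make sure the assay can handle delivery from under 1% to roughly 60% of the load.
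4. Obtain intravenous data and compute the absorbed fraction as (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), with AUC meaning area under the plasma curve. Measure unabsorbed drug in the treated skin too.
5. Regard load minus residual as a maximum, because it can greatly exceed what was absorbed.
6. Select the shortest tolerated wear at which the tips have disappeared, residual drug has leveled off and exposure continues after removal.

Expect wide variation between animals, and possibly much shorter exposure than in rats. The supporting evidence is narrow, so treat 48 hours as a first guess for your pilot to check. Human skin may need less time.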